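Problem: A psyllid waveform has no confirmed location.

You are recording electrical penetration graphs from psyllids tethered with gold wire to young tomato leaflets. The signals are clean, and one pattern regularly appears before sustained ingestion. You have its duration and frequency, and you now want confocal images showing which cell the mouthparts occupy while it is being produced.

Remedy: Freeze the stylets in position by pouring liquid nitrogen on the side of the leaflet away from the insect. Aiming at the psyllid looks quicker, but the stream is liable to carry it off, stylets and all. The blade protects it from that impact.

1. Fasten the leaflet, still on the plant, to a rotating holder with an access hole. Fix the gold wire to a contact on the holder so that turning cannot tug it.
2. Allow the insect to grip the upturned underside, then ease the holder over until it hangs below. Keep the space above clear. If it was already feeding, check that the signal persists.
3. If you have suitable equipment, keep the nitrogen under vacuum for several minutes until it freezes, and use it within about 15 seconds of release. This should lessen insulating boiling. Otherwise, test ordinary nitrogen.
4. When the pattern appears, pour on the top face with the recorder running.
5. Bury the leaflet in powdered dry ice at once.
6. Cut it off into 95% ethanol at −78.5 °C. Allow at least two days there and at least one at −20 °C, then warm it slowly in a foam box.
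7. Inspect the underside in ethanol under a stereomicroscope with transmitted light. Search even if the insect is gone, since the stylets may remain.
8. Dissect from above to the phloem, removing the xylem, before trimming to about 50 mm² around the stylets for staining and imaging.

Verification: Require an uninterrupted waveform up to freezing and visible tips. Mark unidentifiable cells as uncertain.

Limits: This advice comes from experience with small aphids on thin melon leaves, and the gain is unmeasured. Even there, only one freeze in two or three retains stylets. Budget at least two to three times your target, plus dissection losses, and revise that after a psyllid pilot. Thick tissue may cool too slowly, so check preservation as well as retention.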